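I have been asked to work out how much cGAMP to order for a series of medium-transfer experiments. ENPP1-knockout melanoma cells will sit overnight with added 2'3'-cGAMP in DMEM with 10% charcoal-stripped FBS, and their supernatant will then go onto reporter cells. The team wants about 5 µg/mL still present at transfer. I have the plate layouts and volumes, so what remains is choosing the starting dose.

What would consume it? Ordinary FBS would, through soluble ENPP1, and I am tempted to budget a tenfold excess because charcoal mainly removes small molecules. But stripped FBS can lack that hydrolytic activity, and these cells supply no ENPP1. Most of the dose should survive, so that excess would badly overdose the reporters. I will start near 5 µg/mL and multiply by total volume for the order. The evidence covers just one commercial serum, so first I will spike our medium without cells and compare time-zero and next-morning concentrations.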